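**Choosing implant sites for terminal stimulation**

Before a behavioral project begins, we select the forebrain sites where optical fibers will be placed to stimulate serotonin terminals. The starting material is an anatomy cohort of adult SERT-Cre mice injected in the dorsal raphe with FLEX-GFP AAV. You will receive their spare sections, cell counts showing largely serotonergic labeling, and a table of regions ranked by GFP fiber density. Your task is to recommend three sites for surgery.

1. **Treat the ranking as provisional.** FLEX can express without Cre, so other raphe neurons may supply a region's green fibers despite good cell counts. An implant there could test the wrong pathway.
2. **Co-stain every candidate for GFP, serotonin and its transporter, SERT.** This matters most because it identifies the axons at the implant site.
3. **Take confocal stacks of winding, varicose fibers.** Use 63×/1.4 optics at one Airy unit, and require SERT or serotonin along each fiber through successive planes to exclude chance crossings.
4. **Calculate colabeled length divided by total GFP length per site and mouse.** FLEX leak is not well quantified, so you need local values.
5. **Check the controls.** GFP-negative serotonin axons at matching depth show that staining worked, and injected Cre-negative mice show where leak appears.
6. **Choose three confirmed fields, ranked by colabeled length per volume.** Hold back GFP-only fields as unconfirmed. They may simply have stained weakly, but they cannot yet justify surgery.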